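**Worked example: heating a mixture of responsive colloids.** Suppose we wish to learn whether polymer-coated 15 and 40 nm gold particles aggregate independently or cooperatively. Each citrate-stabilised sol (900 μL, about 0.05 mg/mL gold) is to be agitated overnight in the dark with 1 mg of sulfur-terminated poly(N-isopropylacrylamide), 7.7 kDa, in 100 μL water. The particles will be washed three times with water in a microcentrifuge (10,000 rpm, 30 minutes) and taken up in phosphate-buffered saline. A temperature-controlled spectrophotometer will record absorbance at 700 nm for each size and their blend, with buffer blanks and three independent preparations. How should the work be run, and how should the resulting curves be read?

One thing to consider is whether preparation changes the particles before you heat them. Core growth is implausible, since there is no added gold salt and conditions are mild. Clumping would matter if it left enough aggregates to raise the starting absorbance at 700 nm, but the polymer outweighs gold roughly twentyfold and should form a protective layer. Keep coating and spins near 20 °C, well below the transition, and confirm that the redispersed sols remain red with only slightly shifted plasmon peaks.

The 15 nm particles may pellet incompletely, which would change their concentration and perhaps their cloud point. Check recovery from the spectra and set concentrations after washing.

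The plan should work. Heat each size and the blend in the same saline at about 1 °C per minute, from 20 °C until the signal levels off, then cool to check reversibility. Run the single sizes at the concentrations they have in the blend, and also at its total concentration. Aggregation raises absorbance at 700 nm, while a late fall usually means settling. Independent behaviour gives the sum of the blank-corrected component curves, with two steps if their transitions are well separated. A single shifted transition departing from that sum supports cooperative aggregation.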